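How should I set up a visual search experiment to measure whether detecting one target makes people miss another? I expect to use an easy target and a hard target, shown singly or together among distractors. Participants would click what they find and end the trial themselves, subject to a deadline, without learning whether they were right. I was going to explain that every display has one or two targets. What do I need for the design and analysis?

The biggest improvement is to drop that explanation. It makes a first target certain and a second optional, so people keep going while empty-handed and relax after a find. They become better at lone hard targets but hardly change at finding both. The effect you want, known as subsequent search misses (SSM), is measured against single-target performance and therefore gets inflated. Do not count on this fading with experience, since an unnoticed miss looks just like an empty display.

1. Tell participants, "You may find no targets, one target or two. Click any you find, then press Finish." Make sure nothing else promises a target and that Finish works without a selection. Some truly empty displays will keep you from misleading anyone.

2. Derive two single-target displays from every dual-target display by swapping each target in turn for a distractor. Distribute the versions across blocks. This holds layout difficulty constant.

3. Work out SSM = P(easy hit alone) × P(hard hit alone) − P(both hit on dual-target trials) for every person. This compares actual performance with independent detection.

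4. Pilot for willingness to give up. On single-target trials, total search time should be similar for misses and hits, with timeouts counted at the deadline. If misses mostly run out the clock and false clicks are common, recheck your text and interface.

5. Report your exact instructions and both kinds of accuracy. When comparing groups or papers, identify which changed, since a baseline shift alone says nothing about worse second-target detection.

If you are modelling a job that does guarantee a target, retain the guarantee and limit your conclusions to that job. Wording should matter less with feedback on every trial or near-perfect single-target accuracy. The evidence is narrow, and does not cover untimed search or statements such as "targets are rare." Even the recommended wording creates expectations of its own.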